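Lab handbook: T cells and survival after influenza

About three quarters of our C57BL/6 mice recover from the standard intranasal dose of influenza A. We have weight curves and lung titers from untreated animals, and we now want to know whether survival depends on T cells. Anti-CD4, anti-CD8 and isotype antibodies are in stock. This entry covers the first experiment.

1. Run isotype, anti-CD4, anti-CD8 and both antibodies concurrently, powering for the single depletions. T cells can injure tissue and restrain each other, so mice missing both subsets may outlive mice missing either.
2. Test each arm against isotype by log-rank at 0.05/3, because a null combined result cannot exclude subset effects.
3. Maintain depletion, weigh daily and measure survivors' lung virus around day 21. T cells may matter only for recovery or clearance.
4. Compare combined with single arms, correcting for those tests. Reversal is absent in several models, so check yours.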